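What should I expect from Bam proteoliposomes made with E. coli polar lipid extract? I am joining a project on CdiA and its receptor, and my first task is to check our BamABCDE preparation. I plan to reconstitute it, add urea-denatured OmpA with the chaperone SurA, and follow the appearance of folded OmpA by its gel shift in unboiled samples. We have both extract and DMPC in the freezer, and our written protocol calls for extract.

Match the lipid to the activity you are measuring, which here means keeping the extract. Your readout is Bam-catalysed barrel folding, and polar extract is an established choice for that.

The lipid becomes a problem when people use those vesicles to measure CdiA self-cleavage. With BamA in extract, that reaction can be undetectable, whereas it is efficient in DMPC (14:0 phosphatidylcholine). Your project involves CdiA, but this experiment contains none, so that gives you no reason to change the protocol.

With an active complex, expect the folded OmpA band to grow over time at the expense of the unfolded band. Boil a duplicate sample to confirm that the shift disappears, and run empty extract liposomes to see how much folding occurs without Bam. Folding well above that control shows that your preparation catalyses barrel assembly.

A pass will not validate the same vesicles for a later cleavage assay, for which you would make DMPC proteoliposomes and matched empty ones. For the present check, go ahead with extract.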